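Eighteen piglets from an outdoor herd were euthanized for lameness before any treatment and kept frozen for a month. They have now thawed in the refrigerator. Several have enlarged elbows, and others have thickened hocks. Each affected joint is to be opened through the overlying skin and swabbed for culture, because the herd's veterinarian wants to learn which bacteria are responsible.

Disinfect with 70% alcohol, let it dry, remove the bottle, and flame for 2–4 seconds, sampling a normal-looking joint first. The reasoning follows the blade. It crosses skin, so growth equals joint bacteria plus surface survivors. Heat alone spares sheltered organisms, and adding alcohol perhaps halves mixed cultures, an uncertain figure to check against your own plates. The many remaining survivors can enter healthy and diseased joints alike. Normal-looking joints therefore approximate the background, and an organism's excess in diseased joints points towards a cause.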